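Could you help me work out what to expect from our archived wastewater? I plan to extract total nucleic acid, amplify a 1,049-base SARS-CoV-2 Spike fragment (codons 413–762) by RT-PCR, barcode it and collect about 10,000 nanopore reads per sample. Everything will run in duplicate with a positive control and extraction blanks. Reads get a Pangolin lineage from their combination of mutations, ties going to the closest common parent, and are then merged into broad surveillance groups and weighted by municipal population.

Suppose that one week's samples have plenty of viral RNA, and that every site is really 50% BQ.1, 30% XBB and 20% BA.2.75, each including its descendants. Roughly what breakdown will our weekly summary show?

Let's start with what one read can tell us, because we lose every marker outside codons 413–762. If our groups looked alike in that window, ties would push reads up to a parent lineage. But BQ.1 carries K444T, L452R, N460K and F486V, while XBB carries V445P, G446S, N460K, F486S or P, and F490S. BA.2.75 has G446S and N460K, and even its convergent descendants generally lack XBB's V445P and BQ.1's F486V. We read these combinations on single molecules, so most ambiguity is among sublineages that we merge anyway. A few outside relatives and recombinants share these patterns, so we can glance at any parent-level calls, but the three groups are separable.

Now let's follow the material. Storage, thawing and extraction break RNA, and carried-over inhibitors reduce reverse transcription, but none should favour a lineage. With plenty of amplifiable RNA, we lose yield while keeping the proportions. Primers could discriminate, but the flanking sequence is essentially shared by these groups. Barcoding, cleanup beads and tube walls then see products of the same length and nearly identical composition.

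Finally, PCR can make chimeras and the pore can miscall bases. To move five points from XBB to BA.2.75, we would need a net misassignment of one XBB read in six. The key markers lie within about 150 bases, which limits crossovers between them, and V445P alone involves two base changes. Roughly a few percent of stray reads is more plausible. Population weighting adds no shift, since every site has the same mixture.

So we should expect about 50% BQ.1, 30% XBB and 20% BA.2.75, give or take a few points, with a small parent-level or other category. The broad groups should hold even where individual sublineages remain unresolved.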